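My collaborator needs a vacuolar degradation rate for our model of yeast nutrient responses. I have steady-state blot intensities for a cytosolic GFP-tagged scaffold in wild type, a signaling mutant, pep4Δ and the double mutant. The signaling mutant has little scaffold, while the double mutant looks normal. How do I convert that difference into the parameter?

Hold off on fitting, because that difference need not represent any flux through the vacuole. Removing Pep4 might silence the nutrient signal that destabilizes your scaffold elsewhere. How often this happens is unknown.

Use a vacuolar dye to see which compartment regains scaffold. Look for luminal signal and Pep4-dependent release of 27 kDa GFP in the signaling mutant. Then use phosphatase-treated controls to test whether rescue changes phosphorylation, which would implicate regulation. A vacuolar term needs both luminal buildup and GFP release. Without them, model a Pep4-dependent loss with no assigned compartment.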